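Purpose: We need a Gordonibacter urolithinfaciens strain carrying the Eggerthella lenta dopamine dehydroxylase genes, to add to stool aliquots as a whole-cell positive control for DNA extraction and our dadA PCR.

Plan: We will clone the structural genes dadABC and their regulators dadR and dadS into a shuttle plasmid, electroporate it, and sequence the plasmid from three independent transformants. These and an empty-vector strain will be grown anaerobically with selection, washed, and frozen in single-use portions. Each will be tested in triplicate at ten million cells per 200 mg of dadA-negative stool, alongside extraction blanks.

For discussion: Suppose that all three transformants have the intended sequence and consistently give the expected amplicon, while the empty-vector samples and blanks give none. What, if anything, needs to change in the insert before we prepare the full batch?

Our control has to carry the dadA target inside a cell that the extraction must break open. Gordonibacter is a reasonable stand-in for that purpose, since it is a close relative of Eggerthella with a similar Gram-positive envelope.

The tempting reason to revisit the insert is that dadABC with dadR and dadS might not give us an active enzyme. Dopamine dehydroxylation depends on expression, cofactor loading and electron delivery, any of which could fail in a new host. None of them affects whether our primers can amplify the DNA. Adding accessory genes or changing the promoter would therefore gain us nothing. Trimming the regulators would help only if they made the plasmid troublesome to maintain, and three transformants with the intended sequence and consistent signals give no hint of that. We also grow under selection and freeze single-use portions, so the cells have little opportunity to lose the plasmid and never need to grow in stool.

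We could be misled if the band came from something else, particularly as Gordonibacter has related molybdenum enzymes of its own. The empty-vector samples answer this, because they contain the same host, backbone and stool and give no product. The clean blanks likewise argue against contaminated reagents. Washing removes most free plasmid, and we will have tested the cells after freezing and in stool, just as we intend to use them.

Ten million cells carrying a plasmid will not tell us the detection limit for a chromosomal gene in a scarce native population. However, we are asking for a positive control showing that extraction and PCR worked, and the pilot tests that use directly.

On these results we can be confident that the construct does the job. Nothing in the insert needs to change, and we should go ahead with the full batch from one of the verified transformants.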